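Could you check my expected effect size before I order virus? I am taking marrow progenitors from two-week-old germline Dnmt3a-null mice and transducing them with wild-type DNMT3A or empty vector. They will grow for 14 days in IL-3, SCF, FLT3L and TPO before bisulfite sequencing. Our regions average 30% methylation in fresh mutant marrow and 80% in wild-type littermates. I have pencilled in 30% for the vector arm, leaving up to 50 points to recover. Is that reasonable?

Yes, plan on a vector arm near 30%. Fresh marrow becomes a poor guide when the cells still have working DNMT3A, as R878H heterozygotes and Dnmt3b knockouts do. Those cells regain some methylation in cytokines alone, probably because culture keeps the enzyme abundant. Your mice lack it from the germline, so their controls should barely move, and there is no population that could have escaped a conditional deletion.

Go ahead as follows.

1. Fix your region list from the fresh mutant and wild-type comparison.
2. Split each animal's cells between the two vectors, and harvest both on day 14.
3. Treat 50 points as the largest likely gain. Choose the number of mice from the smallest gain you care about and the variability of the within-mouse differences.
4. Calculate rescue as (DNMT3A arm − vector arm)/(80 − vector arm), using the measured percentages.

You do not need extra animals to allow for recovery in the controls. Your usual margin for failed transductions and libraries will do.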